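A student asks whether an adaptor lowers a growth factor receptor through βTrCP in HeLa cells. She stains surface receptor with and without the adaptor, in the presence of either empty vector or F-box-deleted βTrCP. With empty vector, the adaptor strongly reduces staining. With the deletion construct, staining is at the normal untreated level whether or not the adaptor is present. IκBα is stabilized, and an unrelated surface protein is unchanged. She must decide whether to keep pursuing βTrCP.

Question 1. When can this assay wrongly exclude βTrCP?

It can do so when the target is not rescued, even if a control is. That outcome calls for a double-paralog knockout, separate add-backs, and a cautious comparison with a ligase-binding mutant.

Question 2. Does that concern apply here?

It does not, because the receptor itself was rescued. Staining without adaptor divided by staining with it fell to one, with the baseline intact.

Question 3. What should she conclude?

She should read the rescue normally, as support for βTrCP involvement, and continue. It does not demonstrate direct ubiquitination.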